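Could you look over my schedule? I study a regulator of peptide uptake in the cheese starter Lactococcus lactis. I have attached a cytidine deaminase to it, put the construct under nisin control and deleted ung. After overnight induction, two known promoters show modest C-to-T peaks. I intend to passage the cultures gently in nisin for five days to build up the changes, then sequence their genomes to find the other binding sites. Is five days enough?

Five days may give you less signal than one. Although each edit is inherited, its carriers also collect mutations elsewhere, and some of those slow growth. Editing can then fall across all targets despite continued induction and gentle passaging. Competition is the likely explanation, though it is unproven.

Measure the best harvest time before paying for genomes. Induce three independent cultures at an OD600 near 1.0 and dilute them fivefold into fresh nisin medium every 12 hours. Freeze pellets at 0, 12, 24, 36, 48 and 72 hours. Sanger-sequence your two promoters, plus weaker known targets if you have any, and plot each one's most edited base against time.

Send the pellets from the maximum for roughly 100-fold coverage. Keep variants shared by all three cultures, and remove those present in parent, empty-vector or deaminase-only controls.

If you must skip the time course, harvest at 24 hours. That figure comes from limited experience in Pseudomonas and may not suit Lactococcus, so your own curve takes precedence. A later decline at every promoter need not mean that your construct has failed.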